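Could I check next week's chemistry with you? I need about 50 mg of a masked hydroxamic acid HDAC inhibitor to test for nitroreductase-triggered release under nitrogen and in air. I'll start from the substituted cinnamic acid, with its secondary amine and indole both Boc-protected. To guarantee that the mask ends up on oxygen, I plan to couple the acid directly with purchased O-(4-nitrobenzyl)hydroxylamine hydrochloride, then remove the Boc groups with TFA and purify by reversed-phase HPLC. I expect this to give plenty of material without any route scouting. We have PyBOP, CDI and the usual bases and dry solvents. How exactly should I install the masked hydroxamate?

Your preformed O-benzyl bond settles the regiochemistry, and the Boc groups remove the competing nitrogens. For activation, CDI would give a conjugated acyl imidazole that may react sluggishly with this weakly basic alkoxyamine, so I prefer PyBOP. Conjugate addition should be minor at room temperature, and the electron-poor nitrobenzyl group should survive TFA.

I would take about 0.3 mmol of acid in 3 mL of dry DMF, add three equivalents of DIPEA and 1.1 of PyBOP on ice, and follow after five minutes with 1.3 equivalents of the hydrochloride. Stir at room temperature overnight, work up and run a short column. Deprotect with 20% TFA in dichloromethane containing a little triisopropylsilane, stopping when both Boc groups are gone, then purify. A 35% overall yield should cover your 50 mg.

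The less secure step is from having this compound to releasing inhibitor. Nitroreductase only reduces the nitro group, and the resulting hydroxylamine or aniline must then expel the hydroxamate. Familiar nitrobenzyl carbamates have a good leaving group and lose carbon dioxide. Yours has a considerably more basic leaving group attached directly to the benzyl carbon, so the reduced compound could persist at neutral pH. Parent would disappear under nitrogen and survive in air, looking just like success, while little inhibitor formed. I consider that a substantial risk, though I can't predict the fragmentation rate.

So make it with PyBOP, which I am fairly confident will work, but take a few milligrams through first and run the enzyme test by LC-MS, quantifying free inhibitor against an authentic standard and looking for intermediates 14 and 30 mass units below the parent. If those accumulate without release, you need a faster-fragmenting mask, such as (1-methyl-2-nitroimidazol-5-yl)methyl, before spending the remaining acid.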